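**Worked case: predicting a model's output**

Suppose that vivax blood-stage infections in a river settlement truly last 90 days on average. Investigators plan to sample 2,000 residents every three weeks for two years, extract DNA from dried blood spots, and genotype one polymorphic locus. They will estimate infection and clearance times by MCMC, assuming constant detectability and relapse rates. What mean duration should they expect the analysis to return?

Sampling noise comes to mind first, but with 2,000 residents it is unlikely to dominate.

More consequential is that the design must count episodes without being able to give each a unique name. If consecutive episodes can look the same, and their boundaries fall between inspections, the number of boundaries is partly supplied by the model. Every extra boundary shortens the average episode, and every omitted one lengthens it.

Take a resident carrying one allele for 90 days. Because relapses can bear that allele too, the samples are also compatible with three episodes of about 30 days. Reasoning alone does not say which history will be preferred, but the established tendency of this model family is toward extra boundaries. The investigators should expect a mean below 90 days, perhaps far below, together with too short a time to relapse. The credible interval may be narrow and exclude the truth. Taken literally, the output would credit the liver with parasitemia that had simply persisted in the blood.

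Real investigators do not know the true mean, and cannot recover it by multiplying by three. They should simulate their design across durations, shapes, detectabilities and relapse rates, including means several times the fitted one, and analyse each dataset with the original priors. Unless this recovers long durations, their report should read: "This estimate is a probable lower bound on the mean duration detectable by genotyping. The true mean may be much longer, and relapse frequency is probably overstated."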